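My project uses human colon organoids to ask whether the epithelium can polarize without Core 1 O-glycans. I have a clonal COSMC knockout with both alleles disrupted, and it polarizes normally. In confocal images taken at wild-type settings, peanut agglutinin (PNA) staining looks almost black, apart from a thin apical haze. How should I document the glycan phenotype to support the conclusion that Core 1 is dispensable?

PNA staining arises when C1GALT1 adds galactose to Tn, forming the Core 1 that the lectin recognizes. The enzyme relies mainly on COSMC to fold, but human COSMC2, formerly regarded as a pseudogene, seems able to do the same job poorly. A complete COSMC knockout can thus keep some Core 1, and your haze may be exactly that. The evidence is confined to lectin staining of a few cell lines, so test it in your organoids.

Begin by making a C1GALT1 knockout from the same donor line. This supplies both your staining baseline and the proper test of dispensability.

Expose Core 1 hidden under sialic acid by treating every genotype with neuraminidase. Then stain with PNA, and use VVA lectin for Tn. Even intense VVA staining is compatible with leftover Core 1. Prepare no-lectin and sugar-competition samples too, remembering that competition demonstrates only carbohydrate dependence.

Image both knockouts at the same, more sensitive settings, because your present ones can conceal weak staining. For a number, analyze dissociated cells by flow cytometry and compute (COSMC knockout − background)/(wild type − background), taking background from the synthase knockout. The ratio describes lectin binding only. Glycan amounts and carrier proteins require mass spectrometry.

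Look at individual cells as well. Scattered cells of wild-type brightness point to a mixed culture, while an even haze could be compensation or cross-reactivity.

If the haze exceeds baseline, disrupt COSMC2 too, choosing guides and primers that tell the homologs apart. A fall to baseline implicates it, and adding it back should restore some signal. It cannot explain the haze if your organoids do not express it.

For now, say that polarity persists with strongly reduced Core 1, noting that COSMC2 may sustain a remainder. Claim dispensability only if verified C1GALT1 or double chaperone knockouts also polarize.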